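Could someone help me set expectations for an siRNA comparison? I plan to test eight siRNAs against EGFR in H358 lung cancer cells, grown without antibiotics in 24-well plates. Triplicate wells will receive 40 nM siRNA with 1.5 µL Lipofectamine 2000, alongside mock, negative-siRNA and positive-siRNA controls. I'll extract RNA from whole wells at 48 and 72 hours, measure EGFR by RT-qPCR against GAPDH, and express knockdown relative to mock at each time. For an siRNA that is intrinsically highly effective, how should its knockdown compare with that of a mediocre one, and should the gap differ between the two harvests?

I'll check supply first. In roughly 0.5 mL, 40 nM is 20 pmol, or about 10⁸ molecules for each of 10⁵ cells. Even if only 0.01% reaches the cytosol, that leaves 10⁴, ample for silencing. Such a generous dose could flatter a mediocre sequence, though poor loading or target access usually still leaves more mRNA.

Could untransfected cells mask the difference? Measured knockdown is roughly the transfected fraction multiplied by silencing within those cells. Taking illustrative efficacies of 95% and 55%, delivery to 80% of cells gives 76% and 44%. At 20% delivery, I get 19% and 11%, which qPCR would struggle to separate. But siRNA needs only to reach the cytoplasm, and these are ordinary lipid conditions for an adherent line, so I expect majority delivery. Strong knockdown by the positive control would confirm that.

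Then I consider timing. EGFR mRNA turns over in hours, so silencing should be established by 48 hours. With a doubling time of roughly 1.5 to 2 days, the extra day dilutes the siRNA less than twofold. A potent sequence has reserve, while a marginal one may slip slightly.

I therefore expect the highly effective siRNA to give clearly greater knockdown at both harvests, roughly 70 to 90% against 30 to 60%. The gap should be similar, perhaps slightly wider at 72 hours, provided the negative siRNA stays near mock. If the best candidates tie, I would retest them at 1 to 10 nM.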